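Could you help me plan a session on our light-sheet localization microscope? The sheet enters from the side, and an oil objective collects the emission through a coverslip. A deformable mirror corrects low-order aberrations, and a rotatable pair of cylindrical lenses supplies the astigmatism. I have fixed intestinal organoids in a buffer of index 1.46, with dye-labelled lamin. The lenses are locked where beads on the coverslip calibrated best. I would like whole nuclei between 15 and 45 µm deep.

Unlock the lenses, because you will need stronger astigmatism for deeper nuclei. The sheet reduces background, but the emission still crosses an index mismatch. Your mirror leaves higher-order spherical aberration behind, which makes spots rounder with depth. A locked setting would compress z, and recalibrating would not recover the lost sensitivity.

1. Record wx − wy against z near the coverslip as your target. Also measure the astigmatism amplitude each lens angle produces, keeping its axes fixed on the camera.
2. Simulate the point spread function, preferably vectorially, at 5 µm depth intervals. Use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where d is depth, ns and ni are the sample and oil indices, NA is numerical aperture and ρ is normalized pupil radius. Keep NAρ below ns.
3. Refocus and remove only the modes your mirror corrects. Leaving the higher orders in is essential, since they cause the loss you are compensating.
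4. Add a range of astigmatism amplitudes and fit the simulated spots with your usual software. For each depth, list the lens angle that best reproduces the target curve.
5. At each nucleus, measure depth and set the lenses to zero astigmatism. Pre-correct spherical aberration, then optimize the mirror on blinking molecules.
6. Turn the lenses to the listed angle and acquire overlapping planes.
7. Read z from the matched curve, correct drift and focal shift, and merge.

The approach is established for astigmatism applied by a mirror, so test your lens version before a long run. Spots should stretch in perpendicular directions on either side of focus, and stage steps scaled for focal shift should return matching z shifts. The lamina should also coincide where planes overlap. If background overwhelms the blinks in your deepest nuclei, turning the lenses further will not help.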